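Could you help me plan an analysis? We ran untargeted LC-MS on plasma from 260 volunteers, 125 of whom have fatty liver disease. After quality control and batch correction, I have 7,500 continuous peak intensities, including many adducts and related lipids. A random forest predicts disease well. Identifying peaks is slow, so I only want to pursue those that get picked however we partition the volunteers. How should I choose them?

Your adducts and related lipids can substitute for one another in a tree. Since you require selection every time, prioritize ranking stability. I would start with averaged Gini importance, as SHAP may predict equally well after selection while leaving few or no common peaks.

1. Create ten train/test partitions. Fit 20 forests per training set, each with a fresh seed and validation subset.
2. Average their `feature_importances_` and sort downward. Retain peaks preceding the point farthest beneath the line connecting the curve's ends.
3. Rerun on those peaks for a maximum of five rounds, logging median AUC and each peak's selection count.
4. Examine the best-scoring round's unanimous peaks. If there are hardly any, revisit earlier rounds, since strong separation can hide the loss of useful metabolites.
5. Verify that the common set plateaus as partitions accumulate and that test AUC holds up against the full model.

The Gini preference comes from microbiome data and findings vary between groups, so run SHAP through identical partitions and compare counts. Confirm your chosen peaks in new volunteers.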